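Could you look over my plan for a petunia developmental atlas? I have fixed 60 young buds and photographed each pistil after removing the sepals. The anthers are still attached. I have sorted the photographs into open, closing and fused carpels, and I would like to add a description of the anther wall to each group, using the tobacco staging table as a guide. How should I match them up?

Take the descriptions from sections of those same buds. Tobacco carpels close so slowly that the inner tapetum appears roughly two days before fusion under short days, although the table lists open carpels a stage earlier than the tapetum. Your open group could likewise span several anther stages, but petunia's timing needs its own check.

For each bud, record carpel fusion, inner tapetum and outer tapetum separately, and measure the pistil in section. Order the buds by pistil length. Wherever one carpel shape accompanies different anther anatomies, organize the atlas by length instead.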